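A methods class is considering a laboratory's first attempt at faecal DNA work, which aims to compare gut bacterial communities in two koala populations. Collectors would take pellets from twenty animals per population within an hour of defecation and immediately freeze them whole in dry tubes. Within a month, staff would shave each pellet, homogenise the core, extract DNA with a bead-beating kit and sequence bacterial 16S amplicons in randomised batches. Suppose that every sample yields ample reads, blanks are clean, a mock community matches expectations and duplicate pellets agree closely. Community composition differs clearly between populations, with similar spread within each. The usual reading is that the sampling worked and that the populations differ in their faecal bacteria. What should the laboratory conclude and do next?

The claim is only that these populations differ in their faecal bacteria, so I need to ask whether anything in the handling could have manufactured that difference.

I know that koalas eat eucalyptus, which is rich in tannins and other phenolics that can inhibit PCR. Different diets could therefore make one population's extracts harder to amplify. Yet every sample gives ample reads and duplicate pellets agree. A mock community does not reproduce the faecal matrix, so it cannot exclude inhibition by itself, but I see none of the failures or erratic profiles that would make me pursue it. Leaf chloroplasts can also contribute 16S reads, but these are removed in routine processing, and nothing here suggests that they dominate.

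What about soil from the two sites? That could neatly mimic a population difference, except that the pellets are collected fresh and their surfaces shaved away. Growth after defecation has less than an hour to act, and immediate freezing followed by a month at most in storage leaves little room for further change. The lack of preservative does not matter much for DNA in frozen material.

Because this is the laboratory's first attempt, I also wonder about reagent contamination, poor lysis and batch effects. Clean blanks speak against contamination, while bead beating and the accurate mock speak against serious method bias. Randomisation keeps batches from lining up with populations. Nor does the separation look like an artefact of one group being more variable, because the spreads are similar, and twenty animals in each provide reasonable replication.

That leaves diet, habitat and host ancestry, any of which could distinguish the two groups. These would be explanations of a real difference, however, and the proposed reading does not choose among them or generalise beyond these two populations.

I am confident that the usual reading holds. The laboratory should conclude that its sampling worked and that faecal bacterial composition differs between the populations, keep the protocol unchanged, and proceed to identify the taxa responsible, treating each animal as one replicate.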